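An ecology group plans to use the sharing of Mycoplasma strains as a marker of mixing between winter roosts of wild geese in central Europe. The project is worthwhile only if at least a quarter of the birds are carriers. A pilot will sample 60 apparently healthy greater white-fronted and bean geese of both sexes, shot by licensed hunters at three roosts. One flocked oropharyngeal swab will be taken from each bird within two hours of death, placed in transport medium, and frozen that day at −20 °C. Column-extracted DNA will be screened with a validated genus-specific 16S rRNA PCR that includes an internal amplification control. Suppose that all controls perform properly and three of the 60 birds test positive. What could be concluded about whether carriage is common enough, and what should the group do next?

Three of 60 is 5%, whereas carriage in a quarter of the birds would give 60 × 0.25 = 15 positives. The standard deviation would be √(60 × 0.25 × 0.75), or about 3.4, so bad luck is a poor explanation, although clustering within three roosts weakens that argument somewhat.

Could we have lost the signal in handling? Two hours after death and freezing at −20 °C might matter for culture, but should leave DNA detectable. The internal control argues against inhibition, and a validated genus-wide assay makes missed species unlikely. Winter shedding might be low, but winter is when we need the marker to work.

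The harder question is whether we swabbed where the organisms live. Mycoplasmas are specialised for particular mucosal surfaces, and several goose species, including M. anserisalpingitidis, M. anseris and M. cloacale, commonly colonise the cloaca and genital tract. A healthy bird could maintain them there while repeatedly clearing them from its throat, and every control would still pass. For true carriage to be 25%, throat swabs would need to detect only about 3/15, or one fifth, of carriers. That is plausible if we sampled a secondary site, though we don't know that it happened here.

We can therefore conclude that detectable oropharyngeal carriage is very probably below a quarter at these roosts, but we cannot yet say the same of carriage anywhere in the bird.

We should repeat the pilot on about 60 birds, taking oropharyngeal and cloacal swabs, plus phallus swabs from males, and testing each separately with the same PCR. If the original carcasses are still frozen, we can start with those. I expect more positives from the cloacal and genital sites, with moderate confidence, but whether they will reach a quarter is open. If the combined rate is still clearly below that, we should drop the project.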